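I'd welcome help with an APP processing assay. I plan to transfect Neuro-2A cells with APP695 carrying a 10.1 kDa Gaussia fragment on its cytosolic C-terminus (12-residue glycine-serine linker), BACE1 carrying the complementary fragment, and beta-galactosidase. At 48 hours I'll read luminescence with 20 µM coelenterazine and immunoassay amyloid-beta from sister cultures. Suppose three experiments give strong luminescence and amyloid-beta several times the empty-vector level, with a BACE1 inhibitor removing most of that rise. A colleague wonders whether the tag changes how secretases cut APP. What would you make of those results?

The tag is roughly twice the mass of APP's 47-residue cytosolic tail, but its position matters more than its size. BACE1 cuts on the opposite side of the membrane, while gamma-secretase cuts within it, roughly 60 residues from the tag including the linker. Gamma-secretase chiefly requires a short ectodomain and tolerates much larger cytosolic fusions. Altered adaptor binding could shift trafficking and rates modestly, but a serious block fits poorly with a several-fold rise in amyloid-beta, which requires both cuts.

Could extra BACE1 acting on endogenous mouse APP supply that rise instead? Transfected APP probably outnumbers it several-fold or more in the cells receiving BACE1, so the small endogenous pool would have to dominate production. That is unlikely, and a human-specific immunoassay would exclude it if the construct is human.

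The results therefore support the straightforward reading: tagged APP is cut by BACE1 and gamma-secretase to release amyloid-beta, and the reporter is reasonable to use. The inhibitor-sensitive immunoassay signal carries that conclusion, while the luminescence shows that both fusions are expressed and can complement. A comparison with equally expressed untagged APP is needed only to claim identical cleavage rates or product ratios.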